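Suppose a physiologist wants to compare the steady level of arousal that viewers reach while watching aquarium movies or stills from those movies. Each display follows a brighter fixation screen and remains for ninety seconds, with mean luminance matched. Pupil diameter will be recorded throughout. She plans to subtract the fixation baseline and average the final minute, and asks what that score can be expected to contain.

Write the diameter on a trial as

d(t) = b + o(t) + s(t) + e(t),

where b is the baseline, o is the passing response to onset, s is the sustained response and e is noise. Subtracting b and averaging over a window gives

score = mean(o) + mean(s) + mean(e).

Once the onset response has settled, o is approximately zero, so a late score says almost nothing about it. That is a real loss in comparisons of brief images, where categories diverge within the first second and static motion illusions produce a short dip.

Her question, however, concerns only s, and her window opens thirty seconds after onset. The first term drops out and the noise shrinks with repeated trials, leaving

expected score ≈ mean(s).

She should expect both scores to include widening due to the darker display. Matching luminance makes that contribution comparable, so subtracting the still score from the movie score estimates the sustained difference she wants. She should average from 30 to 90 seconds and compare conditions within viewers, as planned.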